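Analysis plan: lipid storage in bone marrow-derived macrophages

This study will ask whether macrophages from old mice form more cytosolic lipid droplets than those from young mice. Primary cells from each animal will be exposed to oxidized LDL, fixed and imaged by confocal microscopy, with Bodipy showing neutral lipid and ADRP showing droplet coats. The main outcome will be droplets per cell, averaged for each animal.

Rationale. ADRP rings will not be accepted as droplets without a check. In RAW264.7 cells given cholesteryl hemisuccinate-enriched LDL, such rings appear although storage is likely mainly endolysosomal, so counting them may overestimate droplets. Results for that system differ between laboratories. We use primary cells and oxidized LDL, and will therefore determine whether the concern applies to our material.

1. Controls. Cells from both age groups will also receive acetylated LDL as a droplet control and native LDL as a baseline. Serum conditions will be matched and viability recorded.

2. Staining. ADRP, LAMP-2 and Bodipy will be imaged in the same cells. We will first confirm that a single permeabilization preserves all three signals, because separately prepared samples could reveal different populations.

3. Compartment check. An analyst unaware of animal age will draw intensity profiles across lipid structures in single confocal slices. LAMP-2 maxima flanking a Bodipy core will indicate an endolysosome. Rings carrying both proteins will mean that ADRP alone is unreliable here. Rings on distinct structures will be counted as two populations.

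4. Scoring. The initial rule, to be tried on pilot images, will use a LAMP-2 threshold at which control droplets are negative. Only ADRP-positive, LAMP-2-negative structures will qualify as droplets. The threshold will be fixed before age labels are revealed.

5. Reporting. In addition to counts, each class's Bodipy volume will be divided by the total for its cell. Double-positive and unresolved structures will be tabulated separately. Any images lacking LAMP-2 will be described as showing ADRP-decorated neutral lipid structures.

6. Inference. The animal will be the unit of comparison. We will conclude that droplet formation rises with age only if the increase is present among ADRP-positive, LAMP-2-negative structures.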